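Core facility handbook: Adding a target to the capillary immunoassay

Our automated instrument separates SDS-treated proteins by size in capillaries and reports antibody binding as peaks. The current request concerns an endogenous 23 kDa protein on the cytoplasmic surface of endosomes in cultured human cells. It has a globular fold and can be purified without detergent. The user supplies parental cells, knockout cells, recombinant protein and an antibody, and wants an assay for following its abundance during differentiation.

Test the kit's heating step before optimizing anything else. Capillary samples are normally heated in SDS just as gel samples are, and this can remove a membrane-associated protein's signal before separation begins. Small size and good solubility do not rule that out.

1. Sonicate parental and knockout cells on ice in a compatible buffer containing protease inhibitors. Lysis and protection from proteolysis must both work without heat.
2. Match the protein concentrations, add the reducing SDS master mix, and divide each sample. Dividing last leaves temperature treatment as the only difference.
3. Hold one portion at room temperature for 10–15 minutes and another at 95 °C for 5 minutes. If space permits, include 37 °C for 10 minutes. These are customary starting values. The unheated portion matters most, because without it heat loss looks just like low abundance.
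4. Prepare recombinant protein in each way too. A standard that has only been heated can make a good antibody look useless.
5. Load equal amounts promptly in a single run, with one antibody dilution, so that peak areas are comparable.
6. Identify the target by its absence from the knockout. Incomplete unfolding can shift apparent size, so also confirm that the software has assigned the internal size markers correctly.
7. Select the treatment with the largest specific peak and use it for the whole time course. Retain the kit's heating if it performs equally well. Do not judge by a housekeeping peak, since that protein may withstand heat.
8. If no specific peak appears, run an unheated membrane fraction to enrich the target, and add known amounts of standard to unheated lysate to measure sensitivity. Report "not detected" with that limit.

The evidence for this loss in globular proteins is narrow and comes from conventional blotting. Aggregation is a plausible but unconfirmed explanation, so make the comparison for each new membrane-associated target.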